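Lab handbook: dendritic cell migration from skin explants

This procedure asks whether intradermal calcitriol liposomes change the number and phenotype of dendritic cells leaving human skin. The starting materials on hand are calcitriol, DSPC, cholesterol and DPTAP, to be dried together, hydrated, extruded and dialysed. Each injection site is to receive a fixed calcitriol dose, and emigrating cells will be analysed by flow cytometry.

Order DOPC and use it instead of the DSPC.

1. Prepare the film with DOPC, because it lifts calcitriol retention from about 2% to about 60% while scarcely altering size or charge.

2. Assay every dialysed batch by reversed-phase HPLC at 252 nm, because nearly drug-free particles still pass physical checks.

3. Assign control sites to free calcitriol and lipid-matched empty liposomes, to distinguish drug effects from carrier effects.

4. Divide the desired dose by the assayed concentration, since the recipe overstates content even with DOPC, and inject that volume.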